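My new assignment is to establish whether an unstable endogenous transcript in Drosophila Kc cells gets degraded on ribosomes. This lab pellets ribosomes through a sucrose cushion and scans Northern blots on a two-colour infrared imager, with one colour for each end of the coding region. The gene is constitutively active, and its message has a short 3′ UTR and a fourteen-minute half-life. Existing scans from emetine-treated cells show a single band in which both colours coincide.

Ongoing transcription keeps intact RNA far more plentiful than its decay intermediates, however I collect the ribosomes. Raising the scanner gain will not alter that proportion, but letting the transcripts age without replacement should.

I'll therefore treat with actinomycin D (5 µg/mL) for one half-life, fourteen minutes, then add emetine (100 µg/mL) on top for ten minutes. From 2^(−t/half-life), about half the intact message will be left when emetine goes in. Then I'll lyse, pellet and blot, watching for faster-migrating RNA in the 3′ channel only.

This timing has little testing behind it, so I'll include a six-minute interval and an emetine-only sample, and favour the richest fragment share that scans reliably.

A cushion also brings down other large particles. I'll need a gradient to confirm that the RNA shifts lighter when harringtonine (2 µg/mL, five minutes) replaces emetine, and that actinomycin D leaves polysomes intact. Any fragments will show that intermediates exist, but their boosted intensity won't give their usual level or turnover rate.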